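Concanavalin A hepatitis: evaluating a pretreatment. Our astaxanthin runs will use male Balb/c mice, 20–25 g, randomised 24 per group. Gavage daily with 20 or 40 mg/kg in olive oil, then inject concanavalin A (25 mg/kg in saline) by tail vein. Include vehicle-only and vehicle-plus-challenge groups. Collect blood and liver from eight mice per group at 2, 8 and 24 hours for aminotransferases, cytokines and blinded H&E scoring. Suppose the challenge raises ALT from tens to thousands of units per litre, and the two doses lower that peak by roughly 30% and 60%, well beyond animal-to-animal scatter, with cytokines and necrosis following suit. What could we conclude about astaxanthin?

The obvious reading is that astaxanthin pretreatment reduces concanavalin A liver injury in a dose-dependent way. A rise in ALT from tens to thousands of units per litre shows that the challenge worked, and reductions of roughly 30% and 60% are substantial. Blinded necrosis scores confirm that the lower enzyme values reflect less tissue damage, while sampling at 2, 8 and 24 hours covers both the early cytokine surge and the later injury.

Could the olive oil be responsible? Dietary fat and olive phenolics can influence inflammation, so daily gavage might shift the liver's response somewhat. To explain this result, however, oil exposure would have to differ between the groups being compared. The vehicle-plus-challenge mice receive the same oil and still develop severe hepatitis, and at a common gavage volume the oil cannot account for 40 mg/kg protecting more than 20 mg/kg. ALT in the tens in the vehicle-only group also shows that the oil causes no appreciable injury itself.

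The straightforward conclusion holds. In male Balb/c mice, oral astaxanthin given before challenge attenuates acute immune-mediated hepatitis, lowering peak ALT by about 30% at 20 mg/kg and 60% at 40 mg/kg relative to challenged vehicle controls, with corresponding reductions in inflammatory cytokines and necrosis. Report those differences with confidence intervals, using the eight mice per group at each time point as the replicates.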